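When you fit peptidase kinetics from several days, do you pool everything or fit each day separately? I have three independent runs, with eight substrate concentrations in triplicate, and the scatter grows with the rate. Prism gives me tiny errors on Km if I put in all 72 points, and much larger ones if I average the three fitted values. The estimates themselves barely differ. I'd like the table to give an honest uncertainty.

Fit each day separately and report the mean of the three Km values with their SD, stating n = 3 independent experiments. Your larger error is the honest one. Triplicates share the same enzyme dilution and substrate stock, so treating all 72 points as independent overstates how much information you have. The similar estimates from both approaches are reassuring, and nothing needs repeating unless you need tighter limits.

In Prism, I'd do the following:

- Enter each day as its own data set, with triplicates in subcolumns, and fit the Michaelis-Menten equation to the untransformed rates.
- Use relative weighting (1/Y²) if the SD grows roughly in proportion to the rate. If it grows more slowly, 1/Y is a reasonable choice. Use the same scheme for all days and check that the weighted residuals have an even spread.
- Avoid weighting by the triplicate SDs, because three values give very erratic weights.
- Calculate kcat and kcat/Km within each day before averaging, since Km and Vmax are correlated.

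If you prefer a 95% confidence interval, it is the mean plus or minus 4.30 times the SEM for three runs, so expect it to be wide. When daily values differ by twofold or more, work with log Km and report the geometric mean and back-transformed interval.

A global fit with shared Km and a separate Vmax for each day is useful when individual curves are poorly constrained, but its error still assumes Km does not vary between days. A mixed-effects model handles that variation, though it gains little with only three runs.

The table footnote could read: "Values are mean ± SD of three independent experiments, each comprising eight substrate concentrations in triplicate and fitted separately by weighted nonlinear regression." Mention whether all three used one enzyme preparation, since the SD then describes assay reproducibility alone.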